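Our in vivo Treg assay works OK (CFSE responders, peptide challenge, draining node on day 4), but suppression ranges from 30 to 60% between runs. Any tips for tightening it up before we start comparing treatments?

That spread is normal, so compare treatments within runs, each with its own responder-only and untreated Treg groups. I'd tighten things in this order:

1. Titrate peptide to a submaximal response and freeze single-use aliquots from one lot, since strong stimulation overrides suppression.
2. Standardize Treg source, purity and culture time, and check the injected ratio by flow.
3. Label naive responders as one batch, premix with Tregs, and record poor injections for exclusion before analysis.
4. Keep harvest timing fixed, and measure division index and bead-based responder counts, since percent divided saturates.
5. Randomize age- and sex-matched mice across cages, starting with five or six per group, and analyse with run as a blocking factor.
6. Count responders in the spleen too, and confirm key comparisons across days 3, 4 and 5. Antigen-specific Tregs may hold divided cells in the node, so one harvest can understate suppression.

Choose a Treg ratio giving 40 to 50% suppression, so treatments can move it either way.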